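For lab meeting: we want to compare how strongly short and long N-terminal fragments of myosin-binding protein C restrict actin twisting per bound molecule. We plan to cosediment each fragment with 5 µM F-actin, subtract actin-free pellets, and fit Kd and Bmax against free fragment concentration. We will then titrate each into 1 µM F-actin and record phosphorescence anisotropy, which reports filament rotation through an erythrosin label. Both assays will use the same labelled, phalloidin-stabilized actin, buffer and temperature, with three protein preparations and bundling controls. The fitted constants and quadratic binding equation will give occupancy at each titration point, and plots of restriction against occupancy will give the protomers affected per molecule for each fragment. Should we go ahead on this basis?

Your comparison divides restriction by the amount bound, so an occupancy error that differs between fragments would look like a difference in potency. The label, phalloidin, buffer and temperature could each alter binding, but they are matched. Fragment that pellets alone is subtracted, and bundling has its own controls. Depletion of free fragment at 1 µM actin is handled by the quadratic equation.

What remains unmatched is the actin concentration. For identical, independent sites, that would be harmless, because Kd and Bmax would carry over from 5 µM to 1 µM. Does that model fit this protein? From general knowledge, its N-terminal region has several actin-binding elements, and longer fragments contain more of them. A long fragment could engage several protomers when actin is plentiful, yet attach through fewer contacts when crowded. It could also make contacts between filaments, favoured at higher actin, without obvious bundling.

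Crowding alone would still give the same occupancy at the same free fragment concentration. However, a hyperbola fitted to mixed binding modes gives only apparent constants, weighted towards the range you sampled, and your two titrations may sample different ranges. Contacts between filaments would add a true dependence on actin concentration. The quadratic equation corrects neither problem, and three preparations would reproduce the same bias.

Would it cancel in the comparison? Probably not, since the number of contacts is the very thing likely to differ between your fragments. If you underestimated the long fragment's occupancy twofold, it would seem to affect twice as many protomers. That estimate also relies heavily on the early part of the curve, which a fit dominated by saturation may describe poorly.

I cannot say that the constants will shift, but the risk is credible and cheap to remove. Go ahead with the cosedimentation moved to 1 µM actin, at the same total fragment concentrations as the anisotropy titration, pelleting larger volumes if the bands are faint. Then plot restriction against the directly measured molecules bound per protomer.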